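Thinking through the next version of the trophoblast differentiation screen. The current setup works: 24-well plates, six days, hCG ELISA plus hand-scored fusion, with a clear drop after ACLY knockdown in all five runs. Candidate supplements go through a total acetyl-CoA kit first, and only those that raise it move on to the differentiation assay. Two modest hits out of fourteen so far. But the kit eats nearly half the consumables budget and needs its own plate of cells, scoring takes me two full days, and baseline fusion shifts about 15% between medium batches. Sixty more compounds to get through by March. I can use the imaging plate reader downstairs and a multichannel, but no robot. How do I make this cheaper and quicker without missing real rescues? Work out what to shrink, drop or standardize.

I'll drop the kit and screen differentiation directly. Total acetyl-CoA can miss nuclear or downstream rescues, so the previously rejected compounds go back in.

1. I'll move to 96-well plates at the same cells/cm², filling edge wells with PBS. Three doses in duplicate fits eight compounds per plate, so about ten plates.
2. Each plate gets six knockdown and six non-targeting vehicle wells. I'll score percent rescue between them and reserve one medium batch.
3. Day-six hCG, normalized to nuclear count, becomes the primary readout.
4. Automated imaging of Hoechst and E-cadherin replaces hand scoring. If segmentation struggles, I'll hand-score only hits.

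First comes one pilot plate with both existing hits, checked against manual scores. If controls overlap, I'll use 48-well plates. Anything improving either readout gets repeated in 24-well format, with acetyl-CoA measured only for confirmed rescues.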